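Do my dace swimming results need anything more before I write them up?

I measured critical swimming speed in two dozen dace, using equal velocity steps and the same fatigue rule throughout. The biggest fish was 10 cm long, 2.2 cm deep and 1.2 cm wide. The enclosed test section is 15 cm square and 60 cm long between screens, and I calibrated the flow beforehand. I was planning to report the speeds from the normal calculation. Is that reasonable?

Start by dividing your biggest fish's cross-section by the area of the test section. The fish presents π × 2.2 × 1.2 / 4, or about 2.1 cm², and the section offers 225 cm², so blockage is just under 1%.

That settles the main concern. When blockage approaches the traditional 10% limit, fish can tire at speeds a fifth or so lower, even with their tails clear of the walls, and correcting afterwards does little. The aim for accurate work is about 2%, and your setup is roomier than that. Sections shorter than four body lengths can also lower performance, but yours provides six.

Go ahead with the normal calculation. Take the last completed speed and add the velocity increment multiplied by the fraction of the final step that the fish lasted. The standard solid-blocking adjustment would be only about 0.3%, so simply say whether you included it. Report your speeds with the temperature, fish sizes, section dimensions, step schedule and fatigue rule. Nothing here calls for repeating the tests.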